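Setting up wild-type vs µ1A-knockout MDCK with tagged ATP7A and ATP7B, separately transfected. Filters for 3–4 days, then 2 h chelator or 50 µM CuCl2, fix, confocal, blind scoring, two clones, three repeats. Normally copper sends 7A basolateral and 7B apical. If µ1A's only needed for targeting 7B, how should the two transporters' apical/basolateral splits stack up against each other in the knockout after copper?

µ1A is the cargo-binding subunit of AP-1A, which sorts membrane proteins at the trans-Golgi network and endosomes. If only ATP7B depends on it for targeting, ATP7A should still respond to copper and reach its usual surface, while ATP7B loses the sorting step that directs it apically.

One thing I'd consider is whether the knockout could simply fail to polarise, since that would also spoil ATP7B's apical distribution. For that to explain the result, the cells would have to lose the distinction between their two surfaces. That is unlikely from removing µ1A alone. MDCK cells also express µ1B, so they retain AP-1B and much of their basolateral sorting, and three to four days on filters is normally enough for confluent cells to polarise. Your comparison also separates the two explanations. A general loss of polarity would scramble ATP7A too, so ATP7A remaining basolateral in the same clones, grown the same way, shows that distinct domains persist. Agreement between two clones makes a clonal oddity unlikely as well.

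The chelator condition gives you the starting distribution for each protein, and the copper-treated wild type gives you the reference split. Compare the apical share of surface signal, apical/(apical + basolateral), for each transporter between genotypes. The hypothesis doesn't fix an exact number for ATP7B, because protein that misses the apical route could spread over both surfaces or mostly follow the basolateral route, and some may remain in vesicles.

So after copper, ATP7A in the knockout should be predominantly basolateral, with essentially the same split as in wild type. ATP7B should lose its strong apical preference, with a lower apical share and a higher basolateral share. The two transporters' splits should therefore be much closer together in the knockout, with the change coming from ATP7B.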